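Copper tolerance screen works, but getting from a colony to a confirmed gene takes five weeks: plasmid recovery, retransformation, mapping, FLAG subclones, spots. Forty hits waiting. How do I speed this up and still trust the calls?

Identify all forty inserts first, then confirm each distinct locus once, and drop FLAG tagging from the confirmation stage. Many hits will probably be repeats, and tags add work while sometimes spoiling function or conferring a phenotype that the normal protein does not.

In week one, freeze the isolates and make yeast DNA preps in parallel. Transform E. coli, miniprep two or three colonies per hit because yeast can carry several plasmids, and sequence both insert ends with vector primers. Mapping those ends gives you each genomic interval without restriction mapping. If a candidate's reading frame runs into the vector, translate to the first stop and treat it as a mutant allele, even if nearly complete. Whole-plasmid sequencing is better if the price is similar, as it also reveals chimeric inserts. Group overlapping clones, since their shared region often narrows the field to one or two genes. Assuming this is budding yeast, expect CUP1, and keep one such clone as a positive control.

In week two, retransform one or two representatives per locus into fresh parent cells. Keep this step whatever else you cut, because copper readily selects chromosomal changes, including CUP1 amplification. Meanwhile, order primers for the candidates.

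In weeks three and four, test full-length, untagged single genes from genomic DNA with about 500 to 1,000 bp upstream and 300 bp downstream. Include any confirmed so far only with FLAG, since a C-terminal tag can mimic a tail added by the vector. Gap repair directly in yeast, using 40 bp overlaps with cut vector, saves a round of bacterial cloning. Test several transformants and sequence the constructs that work. If an insert has many genes and no obvious candidate, test halves first. If no single gene works, delete candidates from the original plasmid to see which are needed, and rebuild any junction fusion exactly, as tolerance may depend on its altered end.

Use one standard assay throughout, with three independent transformants, tenfold dilutions, no copper and two or three concentrations around the parent's limit. Put empty vector and the positive control on every plate, and use one batch of medium, since pH and composition strongly affect copper toxicity.

Call a gene confirmed when both the recovered plasmid and the intact, untagged gene alone reproducibly confer tolerance in fresh cells. If only a variant works, report that allele. That should take the whole set through in roughly the time one hit takes now.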